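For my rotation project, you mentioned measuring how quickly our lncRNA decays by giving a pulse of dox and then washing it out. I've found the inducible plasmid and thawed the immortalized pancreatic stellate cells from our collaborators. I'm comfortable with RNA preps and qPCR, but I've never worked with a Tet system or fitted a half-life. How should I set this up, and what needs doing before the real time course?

Start by making a stable line and showing that it switches off promptly. Check the plasmid map: washout requires Tet-On, and rtTA may need supplying separately. With Tet-Off, you add dox to stop transcription, which is cleaner. Ask your collaborators whether immortalization used Tet-Off, because its activator, tTA, would keep your lncRNA on after washout, and you'd want a tTA-free host or 4sU labeling instead. Also ask which resistance markers immortalization introduced, since yours must differ, then run a kill curve and select in tetracycline-free serum.

Pilot 10 to 1,000 ng/mL dox for 24 hours and choose the lowest dose giving a solid signal, as it washes out faster. Confirm that expression without dox is a small fraction of that level. Use transgene-specific primers, DNase treatment and no-RT controls.

For the time course, induce, wash three times with warm medium, and change it again an hour later. Harvest separate wells at 0, 1, 2, 4, 8, 12 and 24 hours, including uninduced and continuous dox controls. Adjust the spacing, then do three independent runs.

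Normalize to a stable reference gene, subtract the uninduced baseline, and plot the natural log of the fraction remaining against time. Fit the straight portion after any lag; the half-life is 0.693 divided by the slope's magnitude.

Lingering dox inflates the estimate, so if it is only a few hours, cross-check with 4sU labeling or actinomycin D.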